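Fluorescent PI3P probes are meant to show where a particular lipid lies in living cells. By binding it, they also withhold it from its work, and the cell's central recycling compartment disperses. Cargo release continues normally, hiding the damage. Cells fixed without any probe show the true arrangement.

In general, a tool that touches working machinery may alter it unnoticed, so you need a view obtained without that tool.

**Apply it**

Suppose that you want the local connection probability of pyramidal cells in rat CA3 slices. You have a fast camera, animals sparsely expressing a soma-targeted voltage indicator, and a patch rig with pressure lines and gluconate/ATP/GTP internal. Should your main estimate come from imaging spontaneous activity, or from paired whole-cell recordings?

| Role | Cell biology | Slice |
|---|---|---|
| Tool | Lipid probe | Pipette and escaping solution |
| At risk | Recycling compartment | Excitatory transmission |
| False comfort | Normal cargo release | Stable, quiet traces |
| Independent view | Probe-free cells | Pipette-free imaging |

The match suggests that patching could undercount, making the circuit look sparse or badly cut. It is imperfect, because imaging has its own probe and misses weak connections.

**What to do**

Whole-cell recording can indeed mask CA3 connections, possibly through spilled ATP and GTP. It can give 1% or less where imaging or nucleotide-free pipettes give 4–5%, though the evidence is limited.

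Choose imaging, at 1 kHz and room temperature. Include cells with at least ten spikes, average each target's signal around the source's spikes, and accept responses starting within about 2 ms. Drop noisy directions and those with optical cross-talk from both numerator and denominator. Confirm that AMPA receptor blockade abolishes responses, and report the rate as a probable underestimate.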